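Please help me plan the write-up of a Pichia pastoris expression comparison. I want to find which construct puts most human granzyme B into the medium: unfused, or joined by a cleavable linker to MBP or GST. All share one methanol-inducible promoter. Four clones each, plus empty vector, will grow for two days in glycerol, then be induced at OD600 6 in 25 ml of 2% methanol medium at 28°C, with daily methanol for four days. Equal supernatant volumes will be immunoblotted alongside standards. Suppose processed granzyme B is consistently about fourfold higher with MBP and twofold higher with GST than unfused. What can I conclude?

The constructs could grow differently during induction, so equal supernatant volumes need not represent equal cell numbers. However, all start at the same density, and you are asking which puts most granzyme B into the medium. Any growth advantage is a legitimate part of that yield, and would need separating out only for a claim about secretion per cell. Comparing the processed protein against standards keeps the measurement like for like, and agreement across four clones argues against a lucky transformant.

Report the concentrations in mg/L, showing each clone. You can conclude that MBP is the best construct under these conditions, giving about four times the processed granzyme B of the unfused version and twice that of GST.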